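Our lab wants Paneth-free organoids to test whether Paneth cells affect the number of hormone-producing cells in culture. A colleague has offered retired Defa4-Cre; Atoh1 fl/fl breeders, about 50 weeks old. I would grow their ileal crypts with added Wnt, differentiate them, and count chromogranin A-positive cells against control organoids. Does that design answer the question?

With those donors, it probably does not. Ageing mice of this cross lose secretory lineages broadly in the small intestine, though not in the colon. Their organoids might lack endocrine cells because Atoh1 is missing from the founding cells, which you would mistake for dependence on Paneth cells. Start from donors aged six to ten weeks, and stain their ileum for lysozyme, MUC2 and chromogranin A against littermates to confirm selective loss. Stability in culture is uncertain, so recheck the markers and Atoh1 deletion at the passage you use.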